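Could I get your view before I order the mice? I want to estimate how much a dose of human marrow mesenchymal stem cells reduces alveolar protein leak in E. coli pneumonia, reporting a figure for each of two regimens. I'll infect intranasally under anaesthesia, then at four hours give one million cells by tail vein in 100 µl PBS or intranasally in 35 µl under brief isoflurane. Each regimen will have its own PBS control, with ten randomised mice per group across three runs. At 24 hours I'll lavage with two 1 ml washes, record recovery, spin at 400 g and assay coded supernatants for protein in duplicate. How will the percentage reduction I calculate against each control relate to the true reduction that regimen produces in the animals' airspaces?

A stem cell injected into the tail vein lodges in the lung's small vessels within minutes and signals from the blood side. One given intranasally may reach the airspaces, remain in the nose or be swallowed. Delivery could therefore differ considerably, but that is part of each regimen's true effect. It would mislead only in a comparison of potency per delivered cell. The matched controls also account for the extra fluid and anaesthesia.

Over the next twenty hours, some instilled cells die and could add their own protein. A million cells contain roughly 0.2 to 0.4 mg, against perhaps one to several milligrams in an injured lung's lavage. Only part of the dose arrives, debris is cleared, and intact cells pellet at 400 g, so this contribution should be small.

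Meanwhile, a leaked albumin molecule remains soluble, is diluted by the washes and stays in the supernatant. Dilution and incomplete collection change its concentration greatly, but cancel in the ratio when similar between groups. Treatment would have to shift recovery substantially to distort the result, and the recorded volumes would reveal that.

The calculated percentage, 100 × (1 − treated mean/control mean), should therefore approximate the true reduction in airspace protein at 24 hours for each regimen, within sampling error. It is best reported as a reduction in total lavage protein, which includes a small normal background. The plan is sound as it stands.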